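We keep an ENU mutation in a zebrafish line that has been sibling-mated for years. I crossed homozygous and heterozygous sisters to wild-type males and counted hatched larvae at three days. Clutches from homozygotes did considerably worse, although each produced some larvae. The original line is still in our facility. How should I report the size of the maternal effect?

A quick subtraction could blame your mutation for background losses that the heterozygotes mask. Add mothers from the original line, which may itself breed poorly. If the two controls disagree, stage timed clutches during cleavage and find where that line's embryos stop. Compare stages across all three genotypes, accounting for age and clutch, both before and after excluding that arrest class throughout. Report both analyses and the exclusions. Claim an effect if the controls converge while mutants remain different. Overlapping arrests need outcrossing or rescue. Support comes from limited fly work, so pilot this first.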